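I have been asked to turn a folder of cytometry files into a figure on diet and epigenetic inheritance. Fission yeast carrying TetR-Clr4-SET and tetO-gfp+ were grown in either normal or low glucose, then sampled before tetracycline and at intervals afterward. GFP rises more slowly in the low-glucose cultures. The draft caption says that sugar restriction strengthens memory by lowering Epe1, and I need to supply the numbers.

A quick plot of late off fractions would credit memory with differences that may have existed before release. Low glucose increases spreading at a native boundary, yet unlike epe1Δ it weakens initial silencing here. Evidence for that is thin, so I will overlay our untreated distributions, gated against GFP-negative cells. If low glucose starts brighter, my caption will report weaker initial silencing with inheritance unresolved. Dividing by the starting fraction cannot equalize the chromatin. Only with matching baselines will I report final over initial off fraction, compared by doublings, since slow division exaggerates persistence.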